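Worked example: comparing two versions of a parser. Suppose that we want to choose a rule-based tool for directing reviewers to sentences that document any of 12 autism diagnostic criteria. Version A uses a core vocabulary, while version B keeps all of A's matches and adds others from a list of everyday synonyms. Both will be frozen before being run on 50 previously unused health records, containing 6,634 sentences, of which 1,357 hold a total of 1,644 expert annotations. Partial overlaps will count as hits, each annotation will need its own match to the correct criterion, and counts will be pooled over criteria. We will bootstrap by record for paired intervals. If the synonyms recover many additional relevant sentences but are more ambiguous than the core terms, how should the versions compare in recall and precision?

I'll start with what the nesting guarantees. B keeps every match from A, and both are scored against the same 1,644 annotations, so recall cannot fall under consistent one-to-one matching. Each additional 100 annotations recovered adds about six percentage points.

Could the available annotations run out? There are only about 1.2 per relevant sentence, so a synonym firing on an annotation that A has already found earns nothing and may count as a false positive. That would erase the recall gain only if nearly all the additions were redundant or assigned to the wrong criterion. Since the synonyms recover many additional relevant sentences, I think that unlikely.

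For precision, I need to compare the added matches with A's existing ones. About 80% of sentences have no annotation, leaving ambiguous words plenty of room to misfire. As a rough illustration, if A makes 800 matches with 600 correct, its precision is 75% and its recall 36%. If B adds 600 matches with 250 correct, precision drops to 61% while recall rises to 52%. Precision would hold only if the additions were at least as accurate as A's matches, which their greater ambiguity argues against.

I therefore expect B to have higher recall and lower precision than A, with the paired intervals showing how well each difference is pinned down. For directing reviewers, I would favour B if missing evidence costs more than dismissing the extra false flags.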